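When does a healthy result mean healthy machinery? Today I read that bacteria without their transferrin receptor can grow normally on transferrin if the plate contains too little iron chelator. They probably scavenge released iron through a different transporter, so the receptor looks optional.

I also read about bacteria engineered to put phosphoserine at a stop codon. In strains missing a termination factor, a failed insertion is filled with an ordinary amino acid, and plenty of full-length protein appears with little phosphate on it. In both stories, something else finishes the job and the intended mechanism's failure goes unseen.

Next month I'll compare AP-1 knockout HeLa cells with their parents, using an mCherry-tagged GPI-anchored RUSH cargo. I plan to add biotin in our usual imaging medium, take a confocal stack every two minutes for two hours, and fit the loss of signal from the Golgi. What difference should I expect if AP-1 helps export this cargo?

Possibly none. My curve, like growth or yield, accepts any means of getting there. In cells without AP-1, microtubule-dependent tubules take cargo out of the Golgi, so both lines should empty with time constants near ten minutes. The phosphoserine story is especially close, since the substitute product is faulty: these tubules appear to be unsorted. I could easily write "AP-1 not required" about cells whose sorting has failed.

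I'll add a matching pair of dishes in 10 µM nocodazole, from four hours before biotin until the end, and mask all the scattered stacks. There I expect the parents to slow slightly and the knockouts to take nearly twice as long as they do. In the untreated pair, I'll release VSVG too and see whether it shares tubules with my cargo.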